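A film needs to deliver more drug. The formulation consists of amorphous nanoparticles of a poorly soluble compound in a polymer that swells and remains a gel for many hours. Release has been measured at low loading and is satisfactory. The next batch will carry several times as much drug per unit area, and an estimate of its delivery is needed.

Measure release at the target loading beside a low-loading control, and compare mass released per area. Do not treat the old mass as a minimum. The richer film can deliver less, probably because dissolved drug accumulates and precipitates within the lingering gel. If the mass falls, first try a faster-disintegrating matrix, such as hydroxypropyl starch, and repeat the comparison. A different plasticizer, or additives that helped at low loading, are unlikely to restore release. Evidence across formulations is thin, so test intermediate loadings to find where yours declines, if it does.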